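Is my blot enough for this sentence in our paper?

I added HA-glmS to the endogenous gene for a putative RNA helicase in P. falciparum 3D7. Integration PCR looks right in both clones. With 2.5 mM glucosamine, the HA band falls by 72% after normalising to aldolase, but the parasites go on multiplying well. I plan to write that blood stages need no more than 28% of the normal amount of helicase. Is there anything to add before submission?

Measure the helicase in unmodified 3D7 alongside your clones, using an assay that does not rely on HA, before you write that sentence.

Your 28% is a fraction of whatever the edited parasites make, and inserting the cassette can change that amount without glucosamine. If your clones started at three times normal, treatment would leave 3 × 0.28 = 0.84 of the parental level, and good growth would be unsurprising. Anti-HA cannot reveal this because 3D7 has no tag. Increases of two- to threefold are possible, but there is too little evidence to say how often loci shift or in which direction.

Here is what I would run:

1. Culture 3D7 and both clones, provided they are independent, with and without glucosamine. Do at least three biological replicates. Collect at matching developmental stages, since the edit may alter cycle length.
2. Use an antibody to the helicase itself, or targeted mass spectrometry, on every sample. Failing that, use efficiency-corrected RT-qPCR within the unchanged coding region, and acknowledge that RNA is a proxy for protein.
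3. After normalising, work out B = untreated clone / untreated 3D7, r = treated clone / untreated clone, and W = B × r. Report each with a confidence interval. Your knockdown against wild type is 100 × (1 − W) percent.
4. Make sure glucosamine affects neither expression nor growth in 3D7, and that the native protein assay agrees with HA about r.
5. Track all four arms for growth, ideally through three cycles or more, because phenotypes can lag behind expression.

A B close to one supports your present reading. A high B, with slow untreated clones that improve on glucosamine, points to overexpression. A W close to one calls for deeper knockdown or conditional deletion. Even healthy growth at a low W would not make the helicase dispensable.

If you cannot measure the parent, write "reduced by 72% relative to the untreated tagged line" and drop the claim about need.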